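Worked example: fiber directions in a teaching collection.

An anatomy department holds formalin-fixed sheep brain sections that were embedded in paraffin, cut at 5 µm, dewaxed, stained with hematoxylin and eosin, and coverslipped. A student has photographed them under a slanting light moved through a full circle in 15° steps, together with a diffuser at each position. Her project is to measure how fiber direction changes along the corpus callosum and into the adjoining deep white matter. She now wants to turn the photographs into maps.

Every region to be measured is white matter, so these slides are suitable as they are. In computational scattered light imaging, preparation becomes important when the target is gray matter. Its orientations fall into noise after xylene and return only partly with staining, which is why such work is best scanned in paraffin. White matter remains measurable throughout processing, and the student has no reason to cut new sections.

She proceeds with the standard analysis. After confirming that exposure was constant and the frames are unsaturated, she divides each photograph by the blurred, normalized diffuser image for that lamp position. She then plots intensity against illumination angle at every pixel and identifies peaks separated by roughly 180°. The in-plane orientation is (φ₁ + φ₂)/2, modulo 180°. Peaks at 30° and 210°, for instance, would give 120°. A second pair indicates a crossing, as expected where callosal fibers meet the corona radiata.

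Finally, she masks dust and scratches, outlines her tracts, and checks that directions vary smoothly along the callosum.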